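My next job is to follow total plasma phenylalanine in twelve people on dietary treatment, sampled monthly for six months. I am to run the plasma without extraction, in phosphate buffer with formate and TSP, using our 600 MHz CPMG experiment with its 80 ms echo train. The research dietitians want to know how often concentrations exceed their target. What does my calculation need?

Each peak I integrate is the signal that survives the echo train. Interaction with plasma protein shortens T₂, probably through quick binding and release, leaving a wider line with less area. Phenylalanine can come out a third low, so plain integration could put someone inside the target when they are above it.

I can't scale to TSP, since albumin takes away some of its signal. Formate will do, and it can track shim too.

I need a well-shimmed, protein-free phenylalanine and formate standard under matching conditions. Using full widths at half maximum in Hz, my spreadsheet will calculate:

B = (plasma phenylalanine width − standard phenylalanine width) − (plasma formate width − standard formate width)

Total = visible concentration × (0.567 × B + 0.9984)

Supposing B were 0.80 Hz, an apparent 300 µM would become about 436 µM. Corrected values are good to roughly 10%, so I should flag borderline ones.

I'll calculate a fresh factor for every draw, send heavily overlapped cases for another assay, and compare only totals with the target.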